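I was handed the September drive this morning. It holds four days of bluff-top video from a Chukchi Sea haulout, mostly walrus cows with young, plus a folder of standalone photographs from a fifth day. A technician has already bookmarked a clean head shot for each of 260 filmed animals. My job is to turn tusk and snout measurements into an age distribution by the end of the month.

Measuring the bookmarks would be quickest, but can I tell that a tusk is lying flat to the camera without seeing it move? Probably not. A 25-degree lean removes nearly a tenth of its length, since the image scales with the cosine. That would push borderline cows into younger classes, and having 260 of them won't average it away.

Most of my time must therefore go into frame selection. I'll scrub roughly 40 seconds each way, including for the beautiful shots, and take the moment when the tusk is most perpendicular to the viewing direction. I shouldn't be surprised if something like one fine assignment in three changes.

Before starting, I need to confirm that these animals were drawn randomly from surf to back edge. Dependent young crowd the waterline, particularly after day one.

Then I'll calculate the ratios. Frontal views get tusk length over snout width, and side views get tusk length over snout depth. My lower cutoffs for females, width first, are 0.10 or 0.09 for age 2, 0.27 or 0.36 for age 3, 0.45 or 0.66 for 4–5, 0.65 or 1.05 for 6–9, 0.94 or 1.59 for 10–15, and 1.27 or 2.13 beyond that. Calves and yearlings go by body size.

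Animals I can't measure stay in, judged as 0–2, 3–5 or 6+ wherever I can manage it. Discarding them would shortchange the little ones.

Reclassification rates aren't established well enough to adjust my counts, so I'll run my own check on a subset, pairing first acceptable and best frames. By initial class, I'll report the share reassigned and the average signed change with a bootstrap interval, then combine shaky classes. Even perfect views won't cleanly separate 4–5 from 6–9.

Day five offers no neighboring frames. It gets the three wide bins and a note that ages likely read low, inflating 3–5-year-olds relative to adults.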